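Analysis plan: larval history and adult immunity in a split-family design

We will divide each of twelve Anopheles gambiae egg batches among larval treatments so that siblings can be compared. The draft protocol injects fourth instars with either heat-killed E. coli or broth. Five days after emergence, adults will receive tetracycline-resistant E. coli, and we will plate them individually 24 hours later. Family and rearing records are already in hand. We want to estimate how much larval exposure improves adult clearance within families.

Each colony count reflects what an adult failed to clear, and larval treatment apparently changes that count only if the stimulus lasts through metamorphosis. Heat-killed cells can act like a sterile wound, and sibling matching cannot recover an effect that was never induced.

We therefore amend the main treatment to live, tetracycline-sensitive laboratory E. coli, at about 34,000 colony-forming units in 69 nL, verified by plating. Each family will also supply untreated, broth, heat-killed and undegradable microsphere groups. Challenge counts will use tetracycline agar, while unchallenged siblings will be plated without antibiotic to measure carryover.

Across at least three trials, we will model counts by negative binomial regression with treatment, sex, their interaction and trial, plus a random family effect. The primary contrast is live bacteria against broth, where we anticipate loads falling by more than half. Protection by beads but not killed cells would support persistence, an explanation that still rests on thin evidence. If bacteria carry over, we will report transstadial immune activation rather than strict priming.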